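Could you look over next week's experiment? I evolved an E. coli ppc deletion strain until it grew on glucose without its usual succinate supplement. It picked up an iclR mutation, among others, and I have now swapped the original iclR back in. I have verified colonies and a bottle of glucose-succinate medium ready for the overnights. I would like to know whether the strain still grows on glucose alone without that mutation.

Change the overnight medium first. Its glucose can favor fresh iclR mutants even with succinate present, and they would survive washing and make your mutation seem unnecessary. Try xylose plus succinate, and succinate alone. I cannot vouch for either in your strain, since a substitute may reward the same bypass. Choose whichever supports both strains, preserves the parent's phenotype and gives the least escape. Then wash about eight independent overnights and watch each on glucose for five days or more, with parental and supplemented controls. Resequence the whole gene before believing any revertant's growth.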